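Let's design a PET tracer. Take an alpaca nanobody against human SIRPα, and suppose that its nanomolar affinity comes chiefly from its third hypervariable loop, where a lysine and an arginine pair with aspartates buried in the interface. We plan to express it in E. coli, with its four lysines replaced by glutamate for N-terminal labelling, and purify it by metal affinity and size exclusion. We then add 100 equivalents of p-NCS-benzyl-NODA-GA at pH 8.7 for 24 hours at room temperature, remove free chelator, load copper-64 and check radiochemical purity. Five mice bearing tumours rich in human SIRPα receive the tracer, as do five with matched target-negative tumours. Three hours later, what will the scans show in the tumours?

Suppose we get a clean size-exclusion peak, good conjugation and excellent radiochemical purity, yet both groups of tumours look alike. Working backwards, we have shown that copper is attached to a soluble protein, but none of those checks shows that the protein still binds SIRPα.

So let's look at what we changed. We replaced all four lysines, and one of them sits in the third hypervariable loop, paired with a buried aspartate. Glutamate removes that salt bridge and puts a negative charge beside another, with little water to screen it. It may also disturb the neighbouring arginine's contact. At room temperature, each 1.4 kcal/mol costs us about tenfold in affinity. A buried charge reversal could plausibly cost several kcal/mol, taking us roughly from nanomolar to micromolar or worse. Since unbound nanobody clears quickly through the kidneys, binding that weak would not hold tracer in a tumour for three hours.

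Could the substitutions also spoil folding? They might, but framework lysines are mostly exposed, and gross misfolding would probably show in the yield or size-exclusion profile. A perfectly folded mutant would still have the wrong charge at the interface. The N-terminal chelator lies near the binding loops too, but it is often tolerated and is a much smaller concern.

We should therefore expect low, background uptake in both sets of tumours, with little or no SIRPα-dependent contrast, and bright kidneys and bladder. Before using mice, we should redesign. Arginine substitutions would preserve charge, although the interface position might still be sensitive to shape. More safely, we can keep that lysine and attach the chelator through a C-terminal cysteine or sortase tag, since isothiocyanate could otherwise modify it. We then confirm that the finished conjugate retains nanomolar affinity and shows blockable binding to SIRPα-positive cells.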